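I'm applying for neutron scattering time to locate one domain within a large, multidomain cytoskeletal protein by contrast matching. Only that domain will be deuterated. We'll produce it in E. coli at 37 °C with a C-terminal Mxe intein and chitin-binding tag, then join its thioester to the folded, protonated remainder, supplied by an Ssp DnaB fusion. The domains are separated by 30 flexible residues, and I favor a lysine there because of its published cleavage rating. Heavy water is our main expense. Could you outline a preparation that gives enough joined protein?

Settle the junction in ordinary water before buying heavy water. With this intein, Lys, Arg and Gln in long, flexible linkers often lose about half of the fusion before harvest, and you would pay to deuterate all of it. Gly has a poor rating but gives good fragment yields. These observations come from one large dimeric protein, and laboratories disagree, so test your own.

1. Build fusions at several linker positions, since relocation can reduce the loss from around half to a tenth. Include your lysine and, where tolerated, glycine, pairing each substitution with its native residue. Gly is no guaranteed cure, because the surrounding sequence could be what governs the loss.
2. Induce for 6 hours at 25 °C and estimate the intact share by gel. Thin evidence puts Gly losses below a tenth at that temperature. Its behavior at 37 °C is unknown, so test that separately if you need it.
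3. Examine each DnaB partner as well. Depending on the site, it can survive completely or be lost entirely.
4. Where the Mxe fusion leaks, change position or try 18 °C. The cold seems to reduce both cleavage and expression, so compare intact fusion per liter.
5. Capture on chitin in thiol-free buffer, then incubate for over 12 hours at room temperature in 200 mM MESNA, 500 mM HEPES, pH 7.4. If the beads retain much uncleaved fusion, try a different residue.
6. Ligate in that buffer with 0.6–1.5 mM thioester and 0.2–0.3 mM partner, using the same concentrations for every candidate. Large folded pieces give only 30–40% even with Gly.
7. If joining remains poor, use split Npu DnaE trans-splicing in vitro, provided both fusions are soluble. It gives 70–80% at about 0.1 mM each but changes seven linker residues.

Test each product's function, then deuterate the design with the highest yield of functional joined protein per liter.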